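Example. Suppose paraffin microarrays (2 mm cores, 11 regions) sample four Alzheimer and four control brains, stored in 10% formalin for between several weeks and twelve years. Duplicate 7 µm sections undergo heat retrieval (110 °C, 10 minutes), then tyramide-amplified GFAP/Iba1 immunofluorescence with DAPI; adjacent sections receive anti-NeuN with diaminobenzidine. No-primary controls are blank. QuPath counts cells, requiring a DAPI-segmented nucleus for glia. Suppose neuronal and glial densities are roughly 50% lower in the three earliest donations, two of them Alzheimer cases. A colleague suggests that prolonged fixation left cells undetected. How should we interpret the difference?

The lower densities most likely reflect cells missed after prolonged fixation, as the colleague suggests, and should not be read as cell loss.

Could Alzheimer disease explain them instead? One of the three low brains is a control, and two Alzheimer brains are not low. The disease also tends to increase GFAP-positive astrocytes and to maintain or increase microglia while neurons die. Here, neurons and glia fall together, and the fall follows storage time.

Years in formalin can produce that pattern. Cross-linking masks epitopes, NeuN being particularly sensitive, and ten minutes of heat retrieval may not reverse it. Formalin also acidifies over time, degrading DNA and weakening DAPI staining. Glia can therefore be missed in two ways, through a faint marker or an unsegmented nucleus, and tyramide cannot rescue the second. The blank no-primary controls show that background is low, but say nothing about missed cells.

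We should plot density against fixation time, look for GFAP- or Iba1-positive cell bodies lacking a DAPI outline, and count cells in adjacent sections stained with cresyl violet or haematoxylin. Preserved counts there would confirm a detection failure. Stronger retrieval and another nuclear stain may recover some cells, but the disease comparison should be restricted to brains with similar fixation times. Setting aside these three leaves only two Alzheimer cases and three controls, enough for a descriptive comparison at most.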